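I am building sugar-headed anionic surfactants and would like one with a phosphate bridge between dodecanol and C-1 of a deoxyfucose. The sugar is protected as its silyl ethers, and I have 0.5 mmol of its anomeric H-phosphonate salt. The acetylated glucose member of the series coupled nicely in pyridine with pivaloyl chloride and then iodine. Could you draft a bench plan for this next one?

Your glucose is a poor guide, because acetyl groups damp anomeric reactivity. With a silylated deoxy sugar, pyridine may substitute for the activated phosphorus group, leaving a glycosyl pyridinium salt as a major product. Work in hindered 2,6-lutidine, and keep pyridine out of the oxidant too, since either stage could be vulnerable.

Strip the salt from toluene and pump on it overnight. Take it up in 7 mL of dry lutidine with four equivalents of dodecanol. After ten minutes, drip in 4.5 equivalents of pivaloyl chloride. This coupling needs roughly a day at room temperature, so sample it for ³¹P NMR until it is complete.

Then chill the flask in ice and add 0.75 mmol of iodine in 5 mL of lutidine/water (50:1). An hour later, add thiosulfate in triethylammonium bicarbonate and extract into chloroform. Run a silica column (0–10% methanol in chloroform, 1% triethylamine) and finish with a buffer wash.

A yield around 40% is a reasonable hope, although these conditions are untested on your sugar. Before desilylating, verify the diester resonance near −2 ppm and check that phosphorus still splits the anomeric proton.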